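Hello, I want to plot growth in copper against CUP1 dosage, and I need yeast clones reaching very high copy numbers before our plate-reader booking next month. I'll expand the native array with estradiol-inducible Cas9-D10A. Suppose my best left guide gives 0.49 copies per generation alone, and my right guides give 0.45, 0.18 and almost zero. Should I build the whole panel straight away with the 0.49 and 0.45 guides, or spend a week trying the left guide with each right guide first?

Spend the week, because the range of your dosage curve depends on how fast your pair adds copies. At native CUP1, two strong guides can fall below their summed rates, whereas a strong guide with a moderate one can go two to three times as fast as the strong pair. Keep your near-zero guide in, too, as such a partner can roughly double a strong guide's effect. Sequence and nick position change with each partner, so your solo figures cannot name the winner.

1. In the exact strain intended for the panel, set up the three pairs, the four single guides and a non-targeting control.
2. Induce three cultures of each with 10 nM β-estradiol for three days, recording densities and dilutions to count generations.
3. Measure starting and final copy number by qPCR, and divide the gain by generations.
4. Take the fastest pair, staying with your two strongest guides if they tie or win.

Then expand with that pair, isolate clones at several times, and plot each clone's growth against its own measured copy number.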